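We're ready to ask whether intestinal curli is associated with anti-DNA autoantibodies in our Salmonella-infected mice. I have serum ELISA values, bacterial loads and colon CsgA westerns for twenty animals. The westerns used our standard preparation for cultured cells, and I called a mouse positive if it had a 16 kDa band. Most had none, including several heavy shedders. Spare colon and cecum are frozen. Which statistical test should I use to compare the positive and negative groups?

Rebuild the groups before testing them. A culture preparation exposes curli to formic acid only once, which can strand tissue fibers in the well and put positive mice in your negative group.

For both organs, boil 50 mg of cryoground tissue in 500 µL of SDS sample buffer for 10 minutes, centrifuge at 25,000 × g for 5 minutes, and wash the solids twice with water. Then perform three successive cycles, each comprising 500 µL of fresh 90% formic acid, an hour at −80°C and 24 hours of lyophilization. Use a hood and acid-resistant equipment. Reconstitute in 50 µL of sample buffer, clarify, and immediately load 20 µL unboiled.

Blot the entire gel, wells included, with matched uninfected controls. Count specific monomer or dimer as positive, and re-treat well-only samples before classifying them. Validation is limited, so confirm release on aliquots given zero, one and three cycles.

If both groups remain, compare "detected" with "not detected" by a Mann–Whitney test. Plot bacterial load too, since it could drive both detection and autoantibodies.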